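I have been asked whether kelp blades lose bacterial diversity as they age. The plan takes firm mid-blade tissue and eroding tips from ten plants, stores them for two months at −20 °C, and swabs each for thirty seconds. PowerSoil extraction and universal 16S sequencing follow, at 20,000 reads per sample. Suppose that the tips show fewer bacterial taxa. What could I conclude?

The same rubbing will be applied to materials of different strength, and both contain something the assay picks up. Identical handling then need not mean identical contamination. The weaker material tends to shed more of itself, and when total observations are capped, less of the intended sample gets seen.

For me, the unwanted signal is chloroplast 16S. Swabs damage surface cells, which probably explains their extra chloroplast reads, and I suspect that crumbling tips would shed most, although they may also retain fewer chloroplasts. If they do contribute more, I could mistake shallow bacterial sampling for a loss of diversity with age. Deleting those reads afterwards would not restore the missed taxa.

I would rather wash the bacteria off, as this can reduce chloroplast reads despite months in the freezer. Each 3 g sample will shake at 180 rpm and 25 °C for two hours in sterile phosphate-buffered saline with 1% BFR Peroxyvir, which supplies detergents and enzymes. After 15 minutes at 300 × g, I will keep the supernatant and pellet it at 10,000 × g for 10 minutes at 4 °C. Bead-beating soil kits tend to bring more chloroplast DNA along, so I will try QIAamp Fast DNA Stool, purity being more useful than yield in kelp. I will claim a difference only if it survives comparison at matched bacterial read counts.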